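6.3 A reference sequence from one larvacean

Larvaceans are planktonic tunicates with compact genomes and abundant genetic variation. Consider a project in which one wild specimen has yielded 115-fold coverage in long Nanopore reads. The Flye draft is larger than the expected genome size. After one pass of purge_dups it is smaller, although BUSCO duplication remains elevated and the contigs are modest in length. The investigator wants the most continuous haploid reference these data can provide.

Remove the reads that belong to the flagged haplotigs, or redundant allelic contigs, and assemble the remainder from scratch. Divergent haplotypes fork the assembly graph, which both duplicates loci and interrupts contigs. Deleting more contigs leaves the interruptions, whereas withholding one allele's reads lets Flye build through them.

To identify these reads, align to the complete draft, haplotigs included, with LAST and last-split. Retain everything not assigned to a haplotig, including unaligned reads. Repeat the flagging, filtering and assembly until purge_dups detects no haplotigs, saving each version. Filtered regions drop to about half depth, so that depth must be sufficient for assembly, and the purging cutoffs must be reset from each new histogram.

Select the version with the best compromise between contig N50 and BUSCO duplication, which need not be the final one. Exclude any with appreciably reduced completeness. Confirm that the original reads map at mostly full depth, and then polish.

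The procedure rests on few assemblies and has not been benchmarked against purging plus scaffolding. Measure its benefit against the once-purged draft.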